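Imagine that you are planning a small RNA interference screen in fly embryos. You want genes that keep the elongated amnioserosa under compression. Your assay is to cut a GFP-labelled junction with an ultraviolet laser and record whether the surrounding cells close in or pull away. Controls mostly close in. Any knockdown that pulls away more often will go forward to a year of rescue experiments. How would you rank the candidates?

You might rank them by the percentage that pull away. But think about what else the beam meets. These cells are flat and overlapping, with nuclei often tucked under the junctions, and striking a nucleus is associated with outward movement. A knockdown that merely enlarges or shifts nuclei could top your list without changing junctional force at all.

So put histone-RFP into every genotype. Learn the reach of your laser damage from pilot shots, take a stack just before firing, and stay at least that far from any nucleus, whichever cell owns it. Take another stack afterwards and ask a colleague who hasn't seen the movement to mark the hits.

Now measure displacement five seconds after cutting. For each embryo, calculate the fraction of vectors pointing within 90 degrees of the direction to the cut. Rank genes on that inward fraction, using only cuts that spared nuclei, and list the hits separately.

We don't know why nuclear hits go with outward movement, or exactly how often. Check it in your controls by aiming on and off nuclei before you commit that year.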